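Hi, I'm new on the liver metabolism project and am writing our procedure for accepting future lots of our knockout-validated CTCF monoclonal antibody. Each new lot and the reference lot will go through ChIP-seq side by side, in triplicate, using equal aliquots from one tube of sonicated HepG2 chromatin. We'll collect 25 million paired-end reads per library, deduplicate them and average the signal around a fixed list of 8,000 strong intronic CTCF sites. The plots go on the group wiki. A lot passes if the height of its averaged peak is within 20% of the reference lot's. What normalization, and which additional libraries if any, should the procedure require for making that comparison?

The quantity being compared is enrichment at the same sites, from the same chromatin, with antibody lot as the only intended variable. Libraries will retain different numbers of fragments after deduplication, so their depth must be equalized. Once scaled per million usable fragments, the averaged peak height reflects the share of each library concentrated at the listed sites.

Such scaling can hide a uniform change when nearly all reads are specific signal. In CTCF ChIP, however, much of the library is background, so an antibody with poorer enrichment yields a smaller share at the sites and a lower peak. A spike-in would help measure absolute recovery or global occupancy changes, but occupancy is identical across aliquots and the criterion concerns enrichment. Scaling to reads within peaks, or quantile normalization, would erase the difference under test.

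Input libraries ordinarily account for copy number, mappability and fragmentation bias. HepG2 is aneuploid, and intronic sites may shear unusually, but one tube of chromatin and one fixed site list make these effects common to both lots. Dividing by a shared input would add no information about which lot performs better. An IgG library is similarly uninformative, since it does not measure either lot's own nonspecific binding. The clone's specificity is already established by knockout, and extra background in a new lot would lower its scaled peak.

Counting noise is negligible when 25 million reads are sampled and 8,000 strong sites averaged. The remaining variation comes mainly from immunoprecipitation and library preparation, which side-by-side triplicates address. Paired-end deduplication at matched depth should cause little peak compression.

Require scaling of each library to counts per million mapped, deduplicated fragments, with no additional libraries. Average the three peak heights for each lot and accept a new-to-reference ratio between 0.80 and 1.20. Confidence is high that this is adequate for the stated lot comparison.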